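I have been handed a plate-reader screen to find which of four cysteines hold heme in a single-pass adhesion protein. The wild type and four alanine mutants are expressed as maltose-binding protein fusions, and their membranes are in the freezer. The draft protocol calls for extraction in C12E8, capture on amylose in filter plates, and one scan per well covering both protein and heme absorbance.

C12E8 is convenient at 280 nm, but I don't know whether it preserves this site. If a detergent releases one cysteine, my wild type could keep its heme yet look just like a ligand mutant. I'll therefore begin with wild type in fresh Triton X-100, using 1% for extraction and 0.1% afterward, alongside C12E8. Against matched blanks, I'll look for the paired peaks near 370 and 450 nm that suggest two thiolates, then screen in whichever detergent retains them. Support for preferring Triton is slim, so my own comparison decides.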